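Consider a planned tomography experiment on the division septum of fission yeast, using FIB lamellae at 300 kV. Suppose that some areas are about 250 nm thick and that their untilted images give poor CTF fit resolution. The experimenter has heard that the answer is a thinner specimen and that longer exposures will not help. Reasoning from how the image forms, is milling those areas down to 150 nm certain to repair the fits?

No, it is not certain. Write the power spectrum approximately as P(k) = S(k)E(k)²CTF(k)² + B(k), where k is spatial frequency, S is specimen signal, E is damping and B is background.

More electrons make this spectrum less noisy, but do not undo damping. In untilted amoeba lamella images, raising dose from about 1 to 9 e⁻/Å² improves fit confidence without appreciably extending the fit, whereas thinner areas fit further. Start by assuming the same for yeast.

Thickness enters through inelastic and multiple scattering, and through the summing of rings from different defoci. Which effect matters here is unsettled. Milling reduces them all, but a thick area may also be contaminated or poorly vitrified, which thinning need not cure. Choosing an already thin area makes sense on either account.

So reconstruct the series, measure local thickness and plot untilted fit resolution against it at similar dose and defocus. Expect thinner areas to fit further. Then select septa in those areas, try a few 150 nm lamellae alongside the usual ones, and keep 3° steps at about 3.2 e⁻/Å² per image.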